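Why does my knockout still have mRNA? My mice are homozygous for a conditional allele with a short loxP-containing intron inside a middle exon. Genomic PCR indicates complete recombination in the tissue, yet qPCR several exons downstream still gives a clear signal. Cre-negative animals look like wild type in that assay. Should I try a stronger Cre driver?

Find out what that RNA contains before changing drivers. Cre removes the intron's branch point but leaves its donor, which can reach the next native exon. This cuts out the host exon's back portion, called B. An affected allele loses B from nearly every transcript after Cre and can lose it from some beforehand, while downstream primers keep amplifying whatever survives.

Add a qPCR spanning B and the next exon. Run both assays on wild-type, Cre-negative and recombined tissue, reporting 100 × 2^(−ΔΔCt) percent of wild type. Then amplify from the preceding exon to several later ones and sequence the bands, including weak ones.

If B is absent and its loss causes a frameshift with an early stop, your residual signal fits a null. Confirm that by protein if possible. If B's length is a multiple of three, function could survive, and I would move the insertion. A junction deficit without Cre suggests partial impairment, so keep wild-type controls too.

Findings differ among labs and the rate across genes is unknown, so verify this explanation in your own tissue.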